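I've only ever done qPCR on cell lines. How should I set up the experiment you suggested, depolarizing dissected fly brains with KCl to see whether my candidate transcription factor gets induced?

I'd run a time course of high potassium against time-matched saline controls. The qPCR is the same as for cells, just with less RNA.

1. Dissect age- and sex-matched flies in cold HL3.1 saline, pooling ten brains per tube. Rest them for 30 to 60 minutes at 25 °C, since dissection itself can induce genes.
2. Switch to saline containing 90 mM KCl, with NaCl reduced equally to preserve osmolarity. HL3.1 has too little NaCl for the full swap, so take the remainder from its sucrose, at 2 mM per mM of KCl. Give controls fresh normal saline.
3. Stimulate continuously and collect at 90 minutes. Induction by KCl is slow and still weak at an hour. The peak may come later, so add 60 and 120 minutes if you have enough brains.
4. Homogenize immediately in lysis buffer with a pestle. Use a micro column with DNase, elute in about 14 µl, and quantify by Qubit, as NanoDrop is unreliable this low.
5. Measure your candidate, Hr38 as a positive control, and two references such as RpL32 and Act5C. Include no-RT controls.
6. Repeat on three or four days at the same hour, and analyze ΔCt values paired by day.

If Hr38 rises and your candidate doesn't by 90 to 120 minutes, it probably isn't induced under these conditions, though the protein could still be activated. If neither rises, check freshly dissected brains to see whether your controls were already induced. Coat your tips with BSA before transfers, because brains stick readily to plastic.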